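**Comparing APC variants from other species**

Anyone imaging platelets would assume that a well-spread cell with neatly aligned actin is pulling normally. In fact, mild inhibition of the motor protein myosin can halve its force while leaving its shape almost untouched, probably because building that shape takes little motor activity. An outcome that is easily achieved says little about the capacity behind it.

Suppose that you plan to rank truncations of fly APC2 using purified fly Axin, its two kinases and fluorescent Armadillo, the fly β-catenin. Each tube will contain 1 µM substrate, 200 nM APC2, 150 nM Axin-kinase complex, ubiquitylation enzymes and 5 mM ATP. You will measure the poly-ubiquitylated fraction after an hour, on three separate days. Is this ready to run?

The plan scores an end product under a strong drive. If that product accumulates easily, very different activities will leave similar amounts. Modified Armadillo could be as uninformative as platelet shape, and useful truncations could disappear into the background made by Axin alone. With platelets one changes the measurement, but here one can slow the reaction.

With AXIN1, fully active kinases do make APC variants look alike, and partial GSK3 inhibition widens the APC effect to about sixfold. For fly proteins this is only a suspicion, so check first.

1. Run wild type and no APC2 with 0 to 20 µM CHIR-99021 and matched DMSO, sampling at 15, 30 and 60 minutes.
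2. If the uninhibited reactions are already far apart, omit the inhibitor.
3. Otherwise, choose the largest ratio between them that leaves background measurable and substrate unspent. Look first near 5 µM and 30 minutes.
4. Use that dose and time for every comparison tube, including the no-APC2 reference.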